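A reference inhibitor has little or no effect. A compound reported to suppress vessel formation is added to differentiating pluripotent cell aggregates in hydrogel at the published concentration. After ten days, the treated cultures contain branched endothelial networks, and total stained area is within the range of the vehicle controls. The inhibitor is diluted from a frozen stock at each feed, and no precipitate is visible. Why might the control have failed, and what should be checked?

Most likely, the published concentration is too low for your system, total area is missing the effect, or your medium changes the response.

1. Exposure may be insufficient. Serum, albumin and gel can bind compound, and high VEGF can outcompete a ligand blocker. Test 0.1 to 30 times the published dose with matched vehicle and a viability readout.
2. The readout may be insensitive. Endothelial cells can still differentiate while sprouting is impaired, so reanalyse existing images for length, width, branching and outgrowth, with and without the aggregate core.
3. The medium may differ from the original. Added VEGF and FGF-2 favour outward sprouting over assembly within aggregates, which can change drug responses either way. DAPT, for example, can abolish vessels with these factors yet leave normal area without them.
4. The stock may be inactive, even without precipitate. Check the calculation, prepare single-use aliquots from new powder and refresh every one to two days.
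5. The timing or mechanism may not fit. Dose from embedding, image on days three and six to catch a transient delay, and confirm that the original report used a comparable model.

The quickest discriminating experiment compares old and fresh stock with an independent inhibitor, such as axitinib at 0.1 to 1 µM. Run it with and without VEGF and FGF-2, each with vehicle controls. If only the old stock fails, replace it. If the compound works in only one medium, screen in both, provided both support networks. If only axitinib works, titrate or replace the reference compound. If nothing works, check target inhibition (phospho-VEGFR2 after a brief VEGF pulse for axitinib).

Until a control works, negative results for test compounds are uninterpretable.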